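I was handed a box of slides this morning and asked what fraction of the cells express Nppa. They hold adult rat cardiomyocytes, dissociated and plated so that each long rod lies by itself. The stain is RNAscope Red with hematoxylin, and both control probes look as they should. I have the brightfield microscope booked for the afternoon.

Could anything be covering the dots? That would worry me in something like marrow, where tiny cells form a wall of dark nuclei, and there I would check the red product through a Cy3 filter before trusting a negative. Here each cell is large, isolated and mostly cytoplasm, so I have an open view of its signal.

Brightfield will do. I will take my cutoff from the negative probe, count dots per rod in evenly spaced fields and report the fraction that pass.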